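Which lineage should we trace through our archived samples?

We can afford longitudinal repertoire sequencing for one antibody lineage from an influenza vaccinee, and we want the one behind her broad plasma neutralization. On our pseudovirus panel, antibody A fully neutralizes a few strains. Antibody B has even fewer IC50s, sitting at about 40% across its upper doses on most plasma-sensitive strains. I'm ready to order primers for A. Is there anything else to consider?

B's steady 40% on plasma-sensitive strains stands out. It suggests real but incomplete neutralization, which your IC50 ranking treats as nothing. Before ordering, rescore both antibodies on every strain at the concentration giving 20% absolute inhibition. This cutoff isn't established for influenza, so confirm that an irrelevant antibody never crosses it and weak neutralizers don't turn broad. If B's positives match the plasma's and its IC20s fall consistently as ID50s rise, favor B and confirm with epitope mutants. B cannot produce those titers itself, but stronger relatives might.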